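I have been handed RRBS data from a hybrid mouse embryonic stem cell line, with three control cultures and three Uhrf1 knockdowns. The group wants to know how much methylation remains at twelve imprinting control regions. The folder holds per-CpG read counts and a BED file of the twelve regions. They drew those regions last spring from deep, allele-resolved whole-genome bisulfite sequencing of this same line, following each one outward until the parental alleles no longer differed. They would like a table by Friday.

My first question is where the coordinates came from. With a published catalogue, I would inspect the surroundings before scoring. Catalogue entries can cut an imprinted region short or divide it in two, and an RRBS fragment can sit in the omitted part. A strict overlap can then throw away almost everything measured at a well-sequenced locus. The remedy would be to plot the gaps and flanks, then merge or extend wherever CpGs are about half methylated in controls and severely depleted in cells lacking the imprint.

These coordinates, though, were traced in this very line, with dense coverage, out to where the allelic difference ends. That already settles the boundaries, using better evidence than my patchy RRBS could supply. Widening them would only bring in nonimprinted DNA. I will use the BED file as it stands.

1. I will keep CpGs with at least 20 reads in all six cultures, so that every score rests on the same sites.

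2. I will intersect those CpGs directly with the twelve regions.

3. For each site in each culture, I will calculate 100 × methylated reads / total reads.

4. I will average all retained sites within each region, regardless of significance. Picking only those that changed would exaggerate the loss.

5. I will check that the controls sit near 50%. If they have already lost an imprint in culture, that locus cannot tell me what the knockdown does.

6. I will tabulate each culture's score, the knockdown mean minus the control mean, and the number of CpGs used.

If a region has no adequately covered CpGs, I will mark it as unassessable. Here that really would be a lack of coverage, since the full extent of the region is already known.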